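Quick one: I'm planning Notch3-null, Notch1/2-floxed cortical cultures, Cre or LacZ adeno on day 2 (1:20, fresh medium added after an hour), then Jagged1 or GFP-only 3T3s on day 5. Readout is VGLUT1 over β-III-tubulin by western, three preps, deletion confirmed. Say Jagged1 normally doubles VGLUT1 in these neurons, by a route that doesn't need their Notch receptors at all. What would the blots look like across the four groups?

Follow the virus first. It enters neurons and glia on day 2, and Cre has three days to excise Notch1 and Notch2 and let existing receptor decay. Any receptor left behind is irrelevant to a response that doesn't use it. Leftover virus could reach the 3T3s on day 5, but they take up adenovirus poorly, and Cre has nothing to excise from an ordinary Jagged1 construct. The ligand should therefore be presented equally in both arms.

Next, the neurons have to be well enough to make VGLUT1. LacZ matches the adenoviral exposure, but not the DNA damage that high Cre levels can cause, and a 1:20 dilution doesn't tell me the dose per cell. Still, to mimic a Notch requirement, Cre would have to remove most of the induction in the surviving neurons. That would probably take substantial toxicity, visible as damaged neurites and falling tubulin, and nothing here suggests it in a short exposure of largely postmitotic cells. Modest cell loss removes VGLUT1 and tubulin together.

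Deletion could also push remaining progenitors towards neurons or alter maturation, shifting baseline VGLUT1. That would affect both Cre groups, so compare each Jagged1 lane with its own GFP lane. At lysis, protein from cell bodies and terminals is collected together, so redistribution doesn't hide VGLUT1. Fibroblasts dilute the lysate but add essentially no VGLUT1 and little β-III-tubulin, leaving the ratio a neuronal measure.

With LacZ plus GFP set to 1, expect about 2 for LacZ plus Jagged1, about 1 for Cre plus GFP, and about 2 for Cre plus Jagged1, with similar tubulin bands throughout. The Cre baseline may move a little, but Jagged1 should roughly double VGLUT1 in both pairs despite confirmed deletion, correctly showing that the response doesn't need those receptors.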